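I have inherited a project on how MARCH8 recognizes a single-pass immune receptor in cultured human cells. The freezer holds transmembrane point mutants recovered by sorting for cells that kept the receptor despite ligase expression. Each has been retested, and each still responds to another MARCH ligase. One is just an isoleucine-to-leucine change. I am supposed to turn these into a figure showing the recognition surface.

That isoleucine looks persuasive, but do I know that losing it matters? Gaining leucine might be the trouble, perhaps through altered tilt or self-association, though those are guesses. Sensitivity to the other ligase doesn't settle it, since interference could affect just one enzyme.

So my first job is to remove the native sequence wholesale. I'll order a receptor with valine throughout the hydrophobic stretch, keeping its length, anchoring residues, juxtamembrane sequences and tail lysines. A polyleucine version will cover the native valines. If they don't reach the surface properly, I can't interpret them.

I'll run them beside wild type and a resistant tail truncation, scoring 1 − (log P − log B)/(log M − log B) from geometric means with MARCH8 (P), without it (M) and without receptor (B).

If the plain helices are still downregulated, I have no transmembrane motif to draw. If they resist, I'll add candidates back and watch for even modest rescue. I'll scan both flanks regardless. Meanwhile, my caption can only say that these substitutions prevent downregulation.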